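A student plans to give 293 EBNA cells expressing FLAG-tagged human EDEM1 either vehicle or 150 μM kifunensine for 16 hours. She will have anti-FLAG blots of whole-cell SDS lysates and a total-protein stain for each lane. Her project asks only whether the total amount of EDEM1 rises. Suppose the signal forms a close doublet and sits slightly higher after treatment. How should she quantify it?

**When would a blot like this need an extra experiment?**

It would need one if the conclusion depended on why the band moved. Overexpressed EDEM1 under this treatment can keep an upward shift after N-glycan removal, for reasons that remain unknown. Anyone attributing the shift to mannose should first compare both lysates with and without PNGase F on one gel.

**Does this student need that comparison?**

No, she does not, because she is asking only about total amount. Each form counts as EDEM1, whatever makes it run faster or slower. Learning why the forms differ would not change which ones belong in her sum.

**How should she make the measurement?**

She should choose an unsaturated exposure within the linear range and draw equal-sized boxes tall enough to include every EDEM1 form in each lane. After subtracting local background, she should divide each signal by its lane's total-protein stain, then divide the treated value by the vehicle value. She should skip the digest and report that ratio across independent cultures.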